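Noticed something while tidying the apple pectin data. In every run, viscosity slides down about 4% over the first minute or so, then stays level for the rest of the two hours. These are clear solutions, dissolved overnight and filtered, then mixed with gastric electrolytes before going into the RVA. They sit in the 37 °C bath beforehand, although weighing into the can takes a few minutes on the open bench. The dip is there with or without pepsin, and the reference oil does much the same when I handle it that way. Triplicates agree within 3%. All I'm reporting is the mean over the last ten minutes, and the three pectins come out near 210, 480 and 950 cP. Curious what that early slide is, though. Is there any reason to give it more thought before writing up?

No, you can go ahead and write up. The slide is almost certainly the sample warming back to 37 °C after cooling on the bench and against the can. Pectin solutions typically thin by 2 to 3% per degree, so a degree or two would account for it. The reference oil doing the same points to temperature rather than anything happening to the pectin.

Your last ten minutes are long past that settling, and the roughly twofold steps between pectins dwarf the 3% scatter. A line in the methods saying that readings stabilised after about a minute, consistent with thermal equilibration, is plenty.

If you want flatter traces in future, prewarm the can and paddle and give the loaded sample two minutes in the instrument before recording.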